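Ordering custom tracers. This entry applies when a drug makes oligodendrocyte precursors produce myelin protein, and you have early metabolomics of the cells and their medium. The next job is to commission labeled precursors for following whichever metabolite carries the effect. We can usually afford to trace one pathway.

Most people would trace the biggest cellular increase, but it may be irrelevant. Find an active metabolite first.

1. Profile an inactive drug relative that reaches its target. Prioritize changes unique to the active drug, because specificity matters more than size.
2. Include decreases, because export can drain cells of a signal.
3. Integrate candidates in raw medium data without thresholds, because dilution hides them. Promote rises, and retain undetected candidates.
4. Check myelin protein and viability across doses of the exact molecules before ordering, because this ranking is only lightly validated.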